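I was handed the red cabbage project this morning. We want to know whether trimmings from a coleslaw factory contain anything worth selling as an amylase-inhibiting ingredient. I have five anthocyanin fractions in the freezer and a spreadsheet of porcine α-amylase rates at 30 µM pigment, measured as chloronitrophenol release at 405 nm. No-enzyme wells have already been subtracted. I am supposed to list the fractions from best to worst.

What would a null mean here? Black carrot anthocyanins, even after HPLC, can make product release look high enough to bury real inhibition. Perhaps co-purified compounds strengthen the product's absorbance, which product-free blanks would miss, but that is unproven. Reports are mixed and cabbage may behave differently, so I need to check.

My priority is therefore single-injection calorimetry, before I put anything last. I'll give the pigments an hour at assay pH, then load 1 mM substrate (S0) at 37 °C, with or without 100 µM fraction. One injection brings enzyme to about 5 nM, and I'll follow baseline-corrected power P until it dies away. Integrating gives running heat Q and final heat Qtot, so I can plot v = S0 × P/Qtot against S = S0 × (1 − Q/Qtot). An inhibitor should start lower and finish later, with similar total heat.

I'll include commercial cyanidin-3-glucoside at equal concentration. I also need 30 µM runs, or dose alone could explain a disagreement. If inhibition there appears only by heat, my list follows the calorimeter.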